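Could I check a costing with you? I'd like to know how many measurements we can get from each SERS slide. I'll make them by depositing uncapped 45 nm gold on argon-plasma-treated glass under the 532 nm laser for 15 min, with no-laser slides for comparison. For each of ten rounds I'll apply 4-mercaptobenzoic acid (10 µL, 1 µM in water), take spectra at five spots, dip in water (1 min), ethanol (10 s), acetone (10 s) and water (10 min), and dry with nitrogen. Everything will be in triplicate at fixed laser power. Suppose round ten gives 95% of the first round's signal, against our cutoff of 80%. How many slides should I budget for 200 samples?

The costing depends on whether round ten's signal comes from round ten's sample. 4-Mercaptobenzoic acid binds to gold through a strong gold–sulfur bond, and uncapped particles offer it an easily accessible surface. Brief dips in water, ethanol and acetone will remove loose material but leave most of the bound layer. Indeed, ethanol is a usual solvent for preparing and rinsing these monolayers.

For carryover to be harmless, the washes would have to remove nearly all of that layer. I would expect most of it to stay, particularly in the particle junctions that supply most of the signal. You could therefore get something like 95% in round ten even if you applied pure water. The no-laser slides won't reveal this, because their gold retains thiol too.

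A steady signal also needn't mean that the surface is unchanged. Each dose supplies 10 pmol, so the strongest sites may fill early, or further adsorption may offset the gradual loss of gold during washing. At best, 95% shows that the gold and its coating survive handling. It doesn't show that the slide can report a new concentration.

You can check this on a few slides by taking spectra after the first wash, before adding more analyte, and then running a water-only round. I expect the bands near 1080 and 1590 cm⁻¹ to remain strong. Reuse would require a stripping step, perhaps borohydride or plasma cleaning, that returns those bands to blank level and restores the response to alternating high and low concentrations. Weakly binding analytes might wash off, but would need their own test.

Budget one sample per slide, so 200 slides rather than 20, or 600 if each sample needs three independent slides. Add roughly 10–20% for blanks, standards and failures. You can still take five spots per slide, but they all measure the same sample.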